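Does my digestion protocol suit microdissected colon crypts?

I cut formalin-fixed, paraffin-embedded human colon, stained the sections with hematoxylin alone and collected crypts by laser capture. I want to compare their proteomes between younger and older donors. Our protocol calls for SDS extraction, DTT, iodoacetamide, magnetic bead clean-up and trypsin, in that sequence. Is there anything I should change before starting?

Reducing and alkylating in the lysate before SP3 bead clean-up is standard, and its weak spot is tissue stained with both hematoxylin and eosin. There it can lose most of the peptide yield, with eosin the likely culprit, so the proteins should be washed on beads before they meet DTT and iodoacetamide.

Your sections received only hematoxylin. Nuclear staining by itself does not appear to cause that loss, so follow your protocol as written.

Extract and de-crosslink in SDS, reduce, and alkylate in the dark. Then add 200 µg of beads and bring acetonitrile to about 70%. After 10 minutes of shaking, give the beads two washes in 70% ethanol and one in acetonitrile, and digest with trypsin. To get rid of lingering SDS, acidify the digest to 1% formic acid, rebind at 95% acetonitrile, wash and elute in 2% DMSO.

Quantify the peptides as you would for any small sample, and mix younger and older donors within each preparation batch.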